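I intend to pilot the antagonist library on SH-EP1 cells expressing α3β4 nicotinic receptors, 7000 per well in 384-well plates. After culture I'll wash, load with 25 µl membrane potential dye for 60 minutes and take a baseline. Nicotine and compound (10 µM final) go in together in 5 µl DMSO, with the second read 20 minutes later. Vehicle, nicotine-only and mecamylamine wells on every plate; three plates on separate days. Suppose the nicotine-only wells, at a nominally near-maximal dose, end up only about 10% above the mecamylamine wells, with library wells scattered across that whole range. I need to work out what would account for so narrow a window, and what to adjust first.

Near-maximal nicotine should depolarise these cells strongly, and mecamylamine should block most of that response. A gap of only 10% between the controls points to something affecting the whole plate, whatever the library contains.

Could the solvent be enough to do that? Adding 5 µl DMSO to 25 µl dye gives 5 parts in 30, or about 17% DMSO. Cell assays of this kind usually tolerate roughly 0.1 to 1%. Mine would contain more than 2 M for 20 minutes, with a higher local exposure as the dense solvent sinks onto the monolayer. That is enough to cause severe osmotic stress, make membranes leaky and run down the resting potential. It can also change the dye's partitioning and fluorescence. Cells that are already depolarised have little response left to give when nicotinic channels open, so mecamylamine has little to prevent.

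Having the same DMSO in the controls cannot restore the lost response, and the baseline cannot correct for it because it is read before the addition. With so small a window, ordinary differences in dispensing, mixing and cell damage would scatter library wells across the whole range. Those wells could not be ranked as antagonists, and three days of plates would repeat the same fault.

The vehicle wells should show a large shift from baseline compared with wells given buffer alone. A DMSO titration, with nicotine plus or minus mecamylamine, will confirm this and set the tolerable limit.

The roughly 17% DMSO is by far the likeliest cause, so I'll change the addition first. I'll prepare nicotine and compounds at 6× in aqueous assay buffer and add 5 µl of that. Diluting a 10 mM compound stock to 60 µM gives 10 µM compound and 0.1% DMSO in the well. I'll match that solvent level in every control and confirm a wide window before running the library.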